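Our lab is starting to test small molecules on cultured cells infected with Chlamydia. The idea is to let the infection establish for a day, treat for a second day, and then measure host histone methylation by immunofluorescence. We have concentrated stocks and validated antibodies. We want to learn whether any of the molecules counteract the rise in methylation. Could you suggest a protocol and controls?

The standard move is to replace the medium with a fresh batch containing drug or solvent, and its weakness is that feeding also acts on your readout. In HeLa cells carrying C. trachomatis, new medium at 24 hours takes away some of the hypermethylation at 48 hours. A refed solvent control is still legitimate, but you would be testing drugs against a diminished response without knowing it.

1. Reserve infected wells that nobody disturbs between infection and fixation. Only these show the full response. Add drug, solvent and medium-change-only groups, and duplicate the layout with mock infection. Three wells per group fill a 24-well plate.
2. Deliver soluble drugs in the medium the cells already have. The amount of stock equals culture volume × desired concentration / (stock concentration − desired concentration). For example, reaching 25 µM in 800 µL requires 2.0 µL of 10 mM stock.
3. Take roughly 100 µL out of each well, mix the stock into it, return it to that well and rock. Use the same motions for solvent.
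4. If a drug can only be given by replacement, replace its solvent control too, and still keep the undisturbed wells. Standardize seeding density, volume and feeding schedule across runs.
5. Quantify single nuclei after excluding the DAPI-positive inclusions. Because the response varies between cells, give both intensities and the share of nuclei exceeding double the mean of identically handled uninfected nuclei.
6. Establish that the undisturbed infected group is hypermethylated. Its difference from the medium-change group is the loss from feeding, and its difference from the solvent group is the cost of dosing. Judge drug against solvent afterward.
7. Measure inclusion fluorescence or infectious progeny, because fewer bacteria also mean less methylation.

Why feeding has this effect is unsettled, and the advantage of direct addition is inferred from it. Step 6 checks the approach in your own cells. Other pathogens, or readouts within the first day, may be unaffected.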